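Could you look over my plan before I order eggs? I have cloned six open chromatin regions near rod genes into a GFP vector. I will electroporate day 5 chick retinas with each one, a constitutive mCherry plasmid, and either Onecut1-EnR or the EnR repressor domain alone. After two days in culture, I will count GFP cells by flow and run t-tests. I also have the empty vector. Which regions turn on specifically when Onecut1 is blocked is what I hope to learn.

Add a seventh enhancer, from an unrelated cell type such as bipolar cells, in the same vector. This fusion can lift even unrelated reporters about 2- to 4-fold over EnR, so your t-tests could pass regions with no specific response. The empty vector shows leakiness but is too quiet to reveal that lift.

1. Confirm that the bipolar reference is countable at harvest. Add further references if you can, avoiding anything Onecut1 specifically controls.
2. Include a rhodopsin promoter, which should rise, and a Onecut1-dependent Thrb enhancer, which should fall.
3. Give every reporter both effectors separately, using about four retinas per condition in two independent experiments.
4. Compute F, the mean percentage of mCherry cells expressing GFP with the fusion divided by that with EnR.
5. Compute S = F(region) / F(bipolar).

Call a region specific only if it rises significantly and S clearly exceeds 1 both times. Report any that track the bipolar enhancer as indistinguishable from background. The range I quoted rests on little evidence, so let your own reference set the bar.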